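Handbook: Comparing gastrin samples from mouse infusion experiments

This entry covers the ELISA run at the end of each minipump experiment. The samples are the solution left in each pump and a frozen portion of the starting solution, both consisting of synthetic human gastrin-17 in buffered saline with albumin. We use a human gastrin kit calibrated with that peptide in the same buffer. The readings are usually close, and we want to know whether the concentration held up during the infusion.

1. Use the kit as supplied. Human kits can miss elevations of a mouse's own gastrin in serum, which is why that application needs sera from known high-gastrin mice. These samples contain the kit's own calibrator peptide in its own buffer, so neither species recognition nor serum background is at issue, and mouse control sera would add nothing.

2. Dilute the samples into the middle of the standard curve, because readings near either end are less precise.

3. Run each starting and recovered pair in duplicate on one plate, so that differences between plates cannot resemble peptide loss.

4. Include blanks, standards and the ordinary kit controls, which reveal reagent and pipetting faults. Accept the plate when they meet specification.

5. Correct for dilution and calculate ln(recovered/starting) for each pump. Average these values, calculate a t interval and exponentiate. This preserves the pairing and gives the fraction remaining.

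6. Take a ratio near one with a narrow interval at face value. The assay is measuring the material it was built for, so report that immunoreactive gastrin concentration was maintained.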